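When does an empty reading mean that nothing can happen? A purified TANGO2-family protein mixed with oxidised heme may need hours to develop the absorbance peak that reveals binding, possibly because it prefers reduced heme. Scanned promptly, it passes for a nonbinder. Any slow process resembles an absent one at first.

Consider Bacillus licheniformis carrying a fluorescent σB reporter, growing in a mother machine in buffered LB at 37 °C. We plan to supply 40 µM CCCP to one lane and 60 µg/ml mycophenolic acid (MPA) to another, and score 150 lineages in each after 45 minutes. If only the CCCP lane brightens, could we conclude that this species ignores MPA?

Two treatments share one deadline, and whichever works more slowly risks being recorded as inert. Here MPA corresponds to the oxidised heme, and the 45-minute image to the premature scan. A bright CCCP lane would validate the reporter without validating the wait, so we might invent a species difference.

In Bacillus subtilis, these doses give half-maximal signal at about 20 minutes for CCCP and 190 minutes for MPA. The first response is transient and the second sustained. A similar gap in B. licheniformis is a suspicion to test. Image MPA-treated and DMSO-treated lanes every 10 minutes for at least 10 hours. If a plateau appears, average four to six frames on it and subtract each lineage's baseline. With the short run alone, report only that no induction was detected by 45 minutes.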